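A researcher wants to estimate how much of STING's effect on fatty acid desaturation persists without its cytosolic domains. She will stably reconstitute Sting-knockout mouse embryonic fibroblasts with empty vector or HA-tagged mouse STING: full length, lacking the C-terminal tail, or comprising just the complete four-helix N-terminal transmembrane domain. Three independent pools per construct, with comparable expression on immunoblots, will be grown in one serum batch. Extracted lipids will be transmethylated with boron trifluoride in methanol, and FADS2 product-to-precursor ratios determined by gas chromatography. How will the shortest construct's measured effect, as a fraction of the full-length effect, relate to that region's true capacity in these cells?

The first thing to follow is the truncated protein, since it must reach FADS2 in the endoplasmic reticulum, and an immunoblot shows amount without showing location. A large misplaced fraction would make you underestimate its capacity. However, STING is inserted into that membrane through its transmembrane helices, and this construct keeps all four. Removing the cytosolic regions takes away ligand binding and signalling, including ligand-driven exit to the Golgi, while leaving the membrane anchor intact. Substantial misplacement is therefore unlikely, though HA staining could confirm the location.

Next come the fatty acids. Precursors enter from serum, are desaturated, and may then be elongated, oxidised or stored in phospholipids and neutral lipids. Total extraction followed by boron trifluoride in methanol captures the major esterified pools and free fatty acids, so moving between lipid classes does not hide a product. Serum also supplies ready-made products, and onward metabolism removes some, which makes the ratio an index of desaturation and can compress the differences. With one serum batch and one cell background, though, those influences are shared, as are recovery and detector response. To distort the fraction appreciably, they would have to differ substantially between constructs, and nothing here suggests that.

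Finally, the calculation subtracts the empty-vector baseline and divides the shortest construct's shift by the full-length shift. Full-length STING might add an indirect effect through basal interferon signalling, but that is legitimately part of what is lost with the cytosolic domains, and the tailless construct helps show its size.

You should expect the measured fraction, (transmembrane construct − vector) ÷ (full length − vector), to be a fair estimate of that region's capacity in these cells at the matched expression level, with no particular bias upwards or downwards.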